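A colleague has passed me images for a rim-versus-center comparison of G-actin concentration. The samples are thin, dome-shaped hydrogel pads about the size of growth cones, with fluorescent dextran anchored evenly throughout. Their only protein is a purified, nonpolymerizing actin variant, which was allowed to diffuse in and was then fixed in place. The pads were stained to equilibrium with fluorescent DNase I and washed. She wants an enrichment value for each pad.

I should consider whether anything besides monomer could hold the probe here. In cells, DNase I also binds filament pointed ends and mitochondria, and those are unevenly distributed. That is when I would extract living sister cells before fixation and measure the leftover staining region by region.

These pads, though, contain only purified actin that cannot polymerize. They have no filament ends, mitochondria, or nuclear DNA, so that control has nothing to measure. The ordinary volume ratio is the right analysis.

Thickness still matters, because a dome puts more material under its central pixels. I'll subtract background from both channels, mask the outermost pixels where dextran is negligible, and calculate R = DNase I/dextran for the rim and the center. Each pad then gets E = R(rim)/R(center), which cancels differences in the amount of dextran between pads. A value above one indicates more monomer per unit volume at the rim.

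I'll send her the individual values and their spread across preparations, labeled as relative concentrations.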